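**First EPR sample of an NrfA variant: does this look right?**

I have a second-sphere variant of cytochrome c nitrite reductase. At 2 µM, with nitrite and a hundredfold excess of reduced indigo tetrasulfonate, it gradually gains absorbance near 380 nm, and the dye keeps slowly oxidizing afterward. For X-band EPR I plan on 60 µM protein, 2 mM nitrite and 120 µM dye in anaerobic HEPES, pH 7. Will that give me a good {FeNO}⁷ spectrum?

**Best answer:** The dye that keeps oxidizing is your clue. Assuming oxygen is excluded, it suggests that NO is leaving and the enzyme is spending electrons to remake the nitrosyl. A hundred equivalents can sustain that, but with two you should expect only a third to a half of the possible signal.

Hold the NO on the iron by mass action. Incubate your mixture for half an hour, then add DEANO (diethylamine NONOate) to about 1.8 mM, or 30 equivalents, correcting for dilution. Use a 20 mM stock in anaerobic NaOH at pH 11 or more, which liberates NO on reaching your buffer. Leave it capped for an hour and freeze anaerobically.

Don't trim the wait. Your gradual 380 nm rise fits five-coordinate nitrosyl accumulating as the proximal ligand detaches, which probably pulls an uphill reduction along. These times are starting values, so check when that band plateaus with donor present, then count spins against Cu-EDTA.

Cutting nitrite to conserve dye is untested and could slow formation, because mutations can raise its Km.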